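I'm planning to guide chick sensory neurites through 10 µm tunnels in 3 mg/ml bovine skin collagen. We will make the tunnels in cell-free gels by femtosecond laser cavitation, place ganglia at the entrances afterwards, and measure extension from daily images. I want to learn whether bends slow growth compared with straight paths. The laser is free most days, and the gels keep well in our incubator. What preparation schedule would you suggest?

Most people would pour the gel and write the tunnels in one sitting. In 4 mg/ml rat-tail collagen I, that loses cell-sized channels, which close as the bubbles collapse, whereas writing a day later preserves them. The same need has not been established for your bovine preparation. However, your gels contain no cells and your laser time is flexible, so the wait costs almost nothing and you should take it.

Anchor the collagen by treating the glass with aminosilane and then glutaraldehyde. Cast it, and leave it hydrated in the incubator for 24 hours. Use one of these aged gels to find the dose that gives 10 µm at your chosen depth, then write straight and bent tunnels together in each remaining gel.

Once no bubbles remain, look at the tunnels by confocal reflectance and confirm that fluorescent beads of around 0.5 µm travel their full length. Book the dissection to follow this step, and put casting in the calendar one day before the laser.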